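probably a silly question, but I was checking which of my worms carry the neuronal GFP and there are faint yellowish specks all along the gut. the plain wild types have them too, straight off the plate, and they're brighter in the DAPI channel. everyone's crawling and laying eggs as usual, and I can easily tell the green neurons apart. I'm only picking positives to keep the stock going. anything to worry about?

Nothing to worry about, those are gut granules. They're lysosome-related organelles in the intestinal cells, and they naturally autofluoresce in healthy worms. They're brightest under UV excitation, which is why they stand out in the DAPI channel, and they often look yellowish through a GFP filter that passes longer wavelengths. Seeing them in your wild types is exactly the control you'd want, since it shows they have nothing to do with the transgene.

As you can easily tell the neurons apart, just keep picking as usual:

1. Choose worms by the green cell bodies and processes in the expected places, ignoring the gut. L4s are convenient because they have all their egg laying ahead of them and tend to have less background than old adults.
2. Move about three to five positives to a fresh seeded plate, and repeat before the food runs out, usually every three or four days at 20°C.
3. Glance at the progeny next time. An extrachromosomal array is only passed to some offspring, so negatives are expected and you'll need to keep selecting. A homozygous integrated line should be all green, and you can simply chunk it.

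If you ever see a dead or dying worm glowing bright blue in the DAPI channel, that's natural too, as the granules release their fluorescent contents at death.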